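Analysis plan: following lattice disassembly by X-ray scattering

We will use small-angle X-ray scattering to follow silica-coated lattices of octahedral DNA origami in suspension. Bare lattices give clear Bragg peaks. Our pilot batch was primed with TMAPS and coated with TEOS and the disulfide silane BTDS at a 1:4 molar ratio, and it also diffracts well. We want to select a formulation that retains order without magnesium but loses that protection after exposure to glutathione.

The primary candidate will contain no TEOS. Although BTDS supplies most of the pilot feed, we will not classify that batch as degradable. A minority of TEOS can make a coating resist glutathione, probably because it condenses into an uncleavable framework ahead of the bulkier silane. Scattering would then show persistent peaks, which we might wrongly blame on the reductant.

1. We will prime 40 µL of lattices, at 30 nM monomers, with 0.75 µL of TMAPS diluted 1:9 in methanol, shaking for 30 minutes at 4°C.
2. We will add about 1.9 µL of neat BTDS, a large dose that compensates for slow deposition. Samples will warm in steps to room temperature over about eight hours and then shake overnight.
3. Candidate, pilot, TEOS-only and bare lattices will each be divided for three hours of incubation with or without fresh 10 mM glutathione.
4. After washing, all portions will spend at least three hours in magnesium-free Tris-acetate-EDTA.
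5. We will compare buffer-subtracted Bragg peak areas before treatment and after chelation. Electron microscopy will confirm any apparent disassembly, because settling or loss during washing can also weaken peaks.

We will accept the candidate if it stays ordered without reduction and falls apart after reduction and chelation, provided that bare lattices collapse and TEOS-only lattices survive. Residual silicon will not count as failure, since protection can disappear while much of the silica remains. If the unreduced candidate collapses, we will increase BTDS dose and reaction time while continuing to exclude TEOS.

The expectation that the pilot will resist reduction rests on little evidence, the kinetic explanation is inferred, and findings vary among laboratories. The pilot arm therefore checks it directly for our lattice. Anyone adapting this plan should retain that arm for their own blend.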